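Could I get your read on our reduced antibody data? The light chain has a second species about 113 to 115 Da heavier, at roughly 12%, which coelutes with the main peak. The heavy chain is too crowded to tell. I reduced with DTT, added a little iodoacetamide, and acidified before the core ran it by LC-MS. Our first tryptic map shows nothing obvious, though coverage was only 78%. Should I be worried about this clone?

I wouldn't worry about the clone yet. A coeluting +114 is most likely an artefact, and I'd consider the causes in this order:

1. A TFA adduct (+113.99) is my best bet if you or the core used TFA. It should be strongest on the lowest charge states and shrink after desalting and running in formic acid. It can survive extra source energy.
2. Two extra iodoacetamide additions (+114.04) are next, especially if you also see +57. Check how many alkylations your main peak already carries, since opening and alkylating an internal disulfide adds a similar 116 Da. Omitting iodoacetamide removes both.
3. A real sequence change, such as an extra residue from signal peptide miscleavage, is least likely. Your map can't exclude it at 78% coverage, and a standard search could miss it anyway.

One rerun should settle it. Reduce a fresh aliquot with 20 mM DTT for 30 minutes at 37 °C, skip the iodoacetamide, acidify with formic acid, and ask for a TFA-free run alongside a control antibody. If the core can't drop TFA and uses an Exactive-type Orbitrap, ask for runs with and without All Ion Fragmentation at its lowest energy, which may knock off a TFA adduct but should leave a covalent change in place.

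If the peak disappears, carry on with the clone. If it persists only in your antibody, map with chymotrypsin or Glu-C, use an error-tolerant search covering the light chain N-terminus, and sequence the transcript.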